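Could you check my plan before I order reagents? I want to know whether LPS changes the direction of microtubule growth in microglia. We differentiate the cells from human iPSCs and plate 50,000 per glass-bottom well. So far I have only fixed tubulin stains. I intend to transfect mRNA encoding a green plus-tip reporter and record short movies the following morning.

Go ahead with mRNA. It can be an unnecessary detour for neonatal mouse microglia grown in serum, where standard single-stranded AAV-DJ with a CBh promoter, at 5 × 10^4 genomes per cell, gives trackable expression within two days. Even there, labs report mixed results, so it needs a local check. Your cells are human, and that shortcut cannot be assumed to transfer. Titrate modified mRNA, keep the lowest amount that gives discrete comets, and compare inflammatory markers in transfected and untreated wells before adding LPS.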